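A mouse geneticist naturally trusts a gene replacement that passes both Southern blotting and sequencing. Yet a large duplication can leave a normal copy beside the mutant one. Both tests see only local structure, and the other chromosome supplies normal sequence anyway.

Likewise, two blocking drugs can agree that a neuron's calcium rise comes entirely from internal stores. If both are assessed in cell bodies, both can miss calcium entering from outside, probably along the branches. In each case, the confirmation inherits the original blind spot.

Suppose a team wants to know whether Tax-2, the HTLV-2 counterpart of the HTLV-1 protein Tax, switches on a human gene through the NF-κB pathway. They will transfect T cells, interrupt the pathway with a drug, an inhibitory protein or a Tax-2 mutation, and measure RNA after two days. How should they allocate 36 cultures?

Their tests also lean on one premise, and replication cannot remove a bias common to them all. Here the unseen quantity, like the extra gene copy, is the amount of inducing protein. If it drops each time, NF-κB gets undeserved credit.

With HTLV-1 Tax, all three approaches can destabilise the protein in T cells despite steady RNA. Findings vary between laboratories, and for Tax-2 this is only a suspicion. The team should therefore spend its first cultures measuring Tax-2 protein in every condition. If it falls, they should reserve cultures in each replicate for decreasing doses of normal plasmid, with total DNA fixed, and compare induction at equal protein levels.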